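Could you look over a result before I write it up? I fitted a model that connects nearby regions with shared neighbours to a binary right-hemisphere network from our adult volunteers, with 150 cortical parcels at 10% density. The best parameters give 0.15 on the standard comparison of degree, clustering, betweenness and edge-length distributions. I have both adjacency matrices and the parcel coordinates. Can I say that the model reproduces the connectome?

So far you can claim similar distributions. Your score, max(KS), rises more when short edges are rewired at matched length than when long ones are, yet long-edge rewiring moves hubs further from their true arrangement. Your 0.15 therefore speaks mostly for short-range structure.

Multiply the matrices elementwise to find shared edges. Divide their count by the real count separately below 30 mm, at 30–90 mm and beyond 90 mm. Then calculate Spearman's correlation between parcel degrees. Expect the longest band to fare badly, and report it beside your score.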